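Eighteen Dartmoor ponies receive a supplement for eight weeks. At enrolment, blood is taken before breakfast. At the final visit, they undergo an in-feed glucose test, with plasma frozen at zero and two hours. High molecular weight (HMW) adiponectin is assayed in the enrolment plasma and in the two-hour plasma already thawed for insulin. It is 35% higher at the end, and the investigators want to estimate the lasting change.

Let R₀ and R₁ be a pony's initial and final resting concentrations. The glucose meal adds G, so:

Observed change = (R₁ + G) − R₀ = resting change + G.

For HMW adiponectin, G can be roughly 20–50% of the resting value, even with total adiponectin steady. It could therefore explain the whole increase. Because G varies between ponies and is sometimes absent, no fixed correction removes it. Make G zero by assaying the final visit's pre-meal plasma, then calculate R₁ − R₀ for each pony.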